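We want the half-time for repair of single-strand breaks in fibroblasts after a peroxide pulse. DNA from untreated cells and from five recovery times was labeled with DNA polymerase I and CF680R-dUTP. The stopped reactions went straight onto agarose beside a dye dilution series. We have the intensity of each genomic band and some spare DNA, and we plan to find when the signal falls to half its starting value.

Begin with what emits light in the band. A DNA mass m carrying d units of dye per microgram contributes kmd, where k is the calibration slope. CF680R-dUTP stocks also carry fluorescent impurities that migrate with genomic DNA, although the nucleotide itself runs far ahead. Calling their contribution B gives

I = kmd + B.

For equal masses and exponential repair at rate r, this becomes

I(t) = A exp(−rt) + C + B,

where A comes from induced breaks and C from baseline breaks. Cells cannot repair B, so the raw signal halves late or never. Dividing by k leaves the problem intact. Subtracting untreated DNA removes C, but cancels B only if it is equal across lanes. The procedure follows from these terms.

1. Make the true signal readable. Relabel spare DNA, using CF680R-dUTP below 100 ng or Atto680-dUTP for 100–500 ng.
2. Remove B physically. **Pass every stopped reaction through a P30 gel-filtration spin column before loading.** Small molecules stay behind while DNA passes through.
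3. Measure what remains. For each dye batch, run no-DNA and no-polymerase controls containing full dye, with and without cleanup. Purify again unless the cleaned controls are nearly blank.
4. Solve for d = (I − no-polymerase intensity)/(km). Obtain k on the same gel and measure m after cleanup, since recovery varies.
5. Confirm proportionality with mixtures of damaged and untreated DNA at fixed total mass.
6. Fit d(t) − d(untreated) to an exponential, if its shape supports one. The half-time is ln(2)/r.

Each nick can receive several labels, so d is a relative measure of breaks unless calibrated against known nick densities. Evidence for B is limited to agarose, with CF680R-dUTP and some Atto680-dUTP batches, and step 3 establishes its size in your hands. The existing intensities provide only upper bounds on incorporation.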